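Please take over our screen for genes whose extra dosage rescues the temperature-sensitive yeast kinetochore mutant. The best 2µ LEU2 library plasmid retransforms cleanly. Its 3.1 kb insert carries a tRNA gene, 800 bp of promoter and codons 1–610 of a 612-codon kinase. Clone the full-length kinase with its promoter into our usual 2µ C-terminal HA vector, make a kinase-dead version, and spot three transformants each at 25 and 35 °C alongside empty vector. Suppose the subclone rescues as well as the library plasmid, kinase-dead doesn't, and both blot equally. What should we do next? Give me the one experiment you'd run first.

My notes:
On its face this is a kinase whose activity suppresses the mutant, and the inviting next move is to hunt for its kinetochore substrate. Before that, I want to be sure what these plasmids have established.

The tRNA gene could have been the suppressor, but the subclone leaves it behind and rescues equally well. A chromosomal revertant is ruled out by clean retransformation and three independent transformants. Effects of the 2µ vector or its marker are covered by empty vector, and the kinase-dead construct controls for the extra promoter copies soaking up a transcription factor. Since the dead protein blots equally, its failure most likely reflects lost catalysis.

What bothers me is the end of the protein. The library clone stops at codon 610, so it lacks the last two residues and the stop codon, and presumably reads on into vector sequence. My subclone restores those residues but attaches HA directly after them. Neither rescuing protein has the native C terminus. Their agreement feels like independent confirmation, yet both could be defective in the same way.

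Two residues can matter there. Prenylation motifs and peroxisomal targeting signals must sit at the extreme end, and some kinase tails dock on the catalytic domain or act as degrons. Either truncation or tagging could release an active kinase from its usual location or restraint, letting it reach substrates it normally never meets. That would also require catalysis and give equal blots. Most tails probably tolerate this, so ordinary dosage suppression remains my favoured explanation, but the screen's whole claim is that more of the normal gene rescues, and we haven't tested that.

First I'll put the untagged, full-length kinase, with its own stop codon and terminator, into the same 2µ backbone and spot three transformants at 25 and 35 °C beside the HA version and empty vector. Rescue would justify starting the substrate work. Failure would point towards an altered-function allele and make the tail our next subject.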